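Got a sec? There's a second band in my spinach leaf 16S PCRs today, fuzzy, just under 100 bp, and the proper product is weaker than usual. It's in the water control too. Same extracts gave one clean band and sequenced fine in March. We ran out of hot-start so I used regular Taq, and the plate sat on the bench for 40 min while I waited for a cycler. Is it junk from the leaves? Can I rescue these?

That's almost certainly primer dimer, and you can probably rescue the plate. Its presence in the water control rules out the leaves. Regular Taq is active at room temperature, so it had 40 minutes to extend primers that had paired with each other, and those products then competed with your target.

If the proper band is clearly visible, clean up with AMPure or similar beads at 0.8x, which is 20 µL of beads per 25 µL reaction. Measure what's left after your gel, since the ratio sets the size cutoff. Wash twice with fresh 80% ethanol, dry briefly and elute in 15 to 20 µL. For a product near 300 bp, 0.9x will lose less. Try a few wells and check them on a gel, then repeat the cleanup or gel purify if dimer persists. Do this before indexing or quantifying for pooling, because dimers inflate concentrations and, if they carry adapters, steal reads. ExoSAP won't remove them.

If the target is barely there, or you'll compare these closely with the March data, I'd redo the PCR from the extracts once the original hot-start enzyme arrives. Changing polymerase can shift community profiles, and reamplifying today's products would add bias and favor the dimer.

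Should you need to repeat with regular Taq, wait until a cycler is free, set up on ice, add the enzyme last and put the plate straight onto a block at 95 °C. If dimer still appears, lower the primers to about 0.2 µM each if you use more.

Have another look at the water lane too. The small band alone doesn't indicate contamination, but a band at full product size would, and that calls for a rerun with fresh reagents.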